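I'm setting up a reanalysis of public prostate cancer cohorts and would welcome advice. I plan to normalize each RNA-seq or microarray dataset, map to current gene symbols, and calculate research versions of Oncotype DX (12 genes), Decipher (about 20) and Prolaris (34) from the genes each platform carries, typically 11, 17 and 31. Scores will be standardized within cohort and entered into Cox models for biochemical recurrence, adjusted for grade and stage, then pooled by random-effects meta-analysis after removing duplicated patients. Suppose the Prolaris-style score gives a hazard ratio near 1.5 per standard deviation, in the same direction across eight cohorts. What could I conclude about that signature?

Let's write down what the score measures. Prolaris essentially averages cell-cycle genes that rise and fall together with proliferation. Could using 31 of 34 distort it? The three missing genes would have to carry much of the information, yet they make up only about 9% of a highly redundant list. With even moderate correlation between genes, we would roughly expect the reduced and full scores to correlate at 0.99. We can check that in any cohort carrying the whole list. Standardization removes shifts in scale, and the remaining error would more likely weaken an association than create one eight times.

Next we ask whether the score merely restates tumour aggressiveness already visible to the pathologist. Proliferation does track grade, but we have adjusted for grade and stage. Coarse categories could leave some overlap, though it would need to be substantial to explain the whole effect. With duplicates removed, the agreement also comes from separate patients.

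Provided the pooled confidence interval excludes one, we can conclude that this research version is a reproducible prognostic marker for biochemical recurrence, with about 50% higher hazard per within-cohort standard deviation at the same recorded grade and stage. We should report gene coverage and heterogeneity alongside it. That supports the underlying proliferation signature, while the commercial assay's cutoffs, superiority over the other two scores and usefulness in choosing treatment remain separate questions.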